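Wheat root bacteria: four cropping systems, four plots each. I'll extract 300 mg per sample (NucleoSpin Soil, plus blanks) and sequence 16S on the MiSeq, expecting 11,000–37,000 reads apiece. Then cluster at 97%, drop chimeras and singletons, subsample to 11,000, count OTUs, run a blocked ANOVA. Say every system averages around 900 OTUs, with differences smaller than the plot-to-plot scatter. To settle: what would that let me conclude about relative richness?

Let's follow a bacterial 16S gene from the root to our table. After digging, its cell experiences changes in moisture, oxygen and food. A long, warm wait could let a few fast growers crowd out the rest, but with ordinary chilling and freezing, the DNA census should change little.

After lysis, our gene competes for primers with other bacterial templates and, depending on the primers, wheat plastid and mitochondrial DNA. We should remove any organelle reads before subsampling. Could they hide a richness difference? They would have to swamp the libraries or vary between systems in just the way needed to offset it. With the same host throughout and around 900 OTUs recovered, neither seems likely, and the taxonomy assignments will show their share.

Finally, our gene enters a draw of 11,000 reads. At one copy in a thousand, its OTU is almost certain to appear, whereas at one in a hundred thousand, it has roughly a 10% chance. We therefore miss much of the rare tail, but we sample every system with equal effort. That limits any claim about total richness while leaving the comparison at this depth fair.

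We can conclude that cropping system had no detectable effect on root bacterial richness, at about 900 OTUs per 11,000 reads with 97% clustering. We should give the confidence intervals from the blocked ANOVA, since four plots per system could miss differences comparable to the plot scatter. The systems may still contain different bacteria, which is a separate question about composition.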